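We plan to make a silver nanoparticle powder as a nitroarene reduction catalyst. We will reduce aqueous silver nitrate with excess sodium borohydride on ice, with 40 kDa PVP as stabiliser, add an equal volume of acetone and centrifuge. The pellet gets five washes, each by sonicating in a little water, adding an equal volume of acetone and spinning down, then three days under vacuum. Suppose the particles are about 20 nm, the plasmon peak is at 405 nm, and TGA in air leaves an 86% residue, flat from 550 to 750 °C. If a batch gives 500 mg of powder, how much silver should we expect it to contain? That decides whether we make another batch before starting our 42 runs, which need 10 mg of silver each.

The 42 runs need 420 mg of silver. If the whole TGA residue is metal, 500 mg of powder contains 430 mg, leaving only 10 mg spare. The decision therefore depends on whether anything else survives heating to 750 °C.

PVP should burn away in air, and the flat plateau argues against lingering char. Silver oxide decomposes well below that temperature, so oxygen uptake should not inflate the residue. Retained water and acetone are already counted in the mass loss. The particle size and 405 nm peak support the presence of silver nanoparticles, but say nothing about colourless material alongside them.

The excess borohydride, however, becomes sodium borate. This batch involves roughly four millimoles of silver at most, and even a few equivalents of reductant would generate a mass of borate comparable to the metal. On heating, borate loses water and remains as an involatile salt or glass, giving just as flat a plateau as silver.

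Five washes would ordinarily remove a water-soluble salt, and I expect them to remove sodium nitrate. But sodium borates are poorly soluble once much acetone is present. Each wash uses only a little water and then recreates the original precipitation conditions before any liquid is discarded. Borate can thus dissolve during sonication and come back down with the particles every time. Some will leave in each supernatant, but small volumes limit that loss. I therefore expect appreciable carryover, although these measurements cannot establish it. Just over 10 mg in the entire batch would erase the margin.

I would budget on roughly 250 mg of silver, treat 430 mg as the ceiling, and make another batch before starting the series. My one check would be to digest a weighed portion of the pooled powder in nitric acid and measure silver by ICP-OES, using that value to set the dose per run. The 250 mg figure is rough, because it depends on the borohydride excess and wash volumes, but I am fairly confident that this batch alone will not cover all 42 runs.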